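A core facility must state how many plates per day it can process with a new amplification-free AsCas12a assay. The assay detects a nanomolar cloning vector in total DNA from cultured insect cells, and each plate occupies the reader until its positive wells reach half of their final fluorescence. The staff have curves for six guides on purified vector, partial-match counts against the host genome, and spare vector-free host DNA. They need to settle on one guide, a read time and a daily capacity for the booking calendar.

Capacity follows from read time, which depends on how the enzyme spends its search. Let t0 be the half-time on purified vector. In host DNA, the enzyme also visits decoys that pair a PAM with a seed match. If it makes N visits, each costing an average time d, a rough picture of the half-time is

tb ≈ t0 + N × d.

The slowdown is then

r = tb / t0 ≈ 1 + N × d / t0.

The buffer curves supply t0, and match counts bear on N. Neither supplies d. Guides with equally frequent decoys can have severalfold different values of r, so a calendar based on those data alone could be badly overbooked.

Seed composition offers a clue to the missing part. GC-rich partial hybrids probably last longer, uracil may add wobble pairs at decoys, and purine-rich RNA may invade the real target faster. These mechanisms are unproven, and the equation is only a guide to reasoning. The working procedure is therefore to rank and then measure.

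First, calculate purine, GC and uracil fractions for the eight guide bases adjoining the PAM. Second, prefer about five or more purines and then low GC, chiefly through adenine, since such seeds tend to lose the least time. Third, demote pyrimidine-rich seeds, above all uracil-rich ones, which tend to lose the most. Fourth, use the counts to catch abundant repeats.

Next, run the leaders in triplicate with and without the working concentration of host DNA, using the lowest vector level expected. Subtract no-target controls and obtain tb and t0 at half-plateau. Record r as robustness, and choose the smallest tb. This measurement is essential because the rules have exceptions and are untested in compositionally biased genomes.

Finally, set the read time to that guide's tb plus a margin for replicate scatter. Plates per day = available reader minutes / (read time + changeover time), rounded down.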